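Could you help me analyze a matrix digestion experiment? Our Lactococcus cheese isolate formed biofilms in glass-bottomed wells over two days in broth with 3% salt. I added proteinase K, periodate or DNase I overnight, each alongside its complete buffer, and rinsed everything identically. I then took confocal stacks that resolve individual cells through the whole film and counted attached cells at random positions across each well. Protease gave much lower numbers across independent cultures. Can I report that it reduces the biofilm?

Yes, the ordinary comparison suits these data. Trouble with such treatments arises when the amount of biofilm is inferred from crystal violet. Protease and periodate can increase that signal, perhaps because a loosened but adherent layer absorbs more dye. You counted individual cells through the full depth, and a cell counts once however loosely it is packed. I would go ahead as follows.

1. Convert each stack to attached cells per unit area. Average the fields within each well, and then the wells within each culture.

2. For every culture, divide the treated density by the density in the corresponding buffer.

3. Analyze the log ratios with independent cultures as the replicates. Report fold changes with confidence intervals, allowing for the three comparisons.

4. Show representative stacks with the same scale and display settings.

If the protease interval lies below one, state that treatment left fewer cells attached. That supports a role for protein in retaining or building this strain's biofilm. Read the periodate and DNase counts in the same direct way.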